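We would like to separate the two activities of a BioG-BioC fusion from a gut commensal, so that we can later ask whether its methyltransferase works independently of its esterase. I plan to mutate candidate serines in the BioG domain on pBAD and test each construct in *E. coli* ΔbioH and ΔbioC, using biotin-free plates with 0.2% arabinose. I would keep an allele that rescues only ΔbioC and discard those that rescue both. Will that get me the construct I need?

Every selective plate in your plan contains arabinose, so you risk discarding the allele you want. Another biotin-pathway esterase, BioV, rescues ΔbioH without its catalytic serine when induced and fails when uninduced. Whether your BioG domain follows suit is something to check directly.

Streak the intact fusion, empty vector and mutants in both hosts on biotin-free M9 with 0.2% glycerol, 0.05% vitamin-free Casamino acids and 0.1 U/mL avidin, with and without arabinose. Include plates with biotin to verify viability.

If the intact fusion rescues both hosts uninduced, score there. If it needs induction, the smallest effective dose, found by working up from zero, may still separate the alleles.

A mutant that rescues ΔbioH only with arabinose is a good candidate for loss of the nucleophile. Confirm its defect against the wild type with serially diluted purified protein, and avoid treating it as esterase-free in later induced experiments.

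Keep the allele that rescues ΔbioC but not ΔbioH at low expression, and run your independence test at that same level.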